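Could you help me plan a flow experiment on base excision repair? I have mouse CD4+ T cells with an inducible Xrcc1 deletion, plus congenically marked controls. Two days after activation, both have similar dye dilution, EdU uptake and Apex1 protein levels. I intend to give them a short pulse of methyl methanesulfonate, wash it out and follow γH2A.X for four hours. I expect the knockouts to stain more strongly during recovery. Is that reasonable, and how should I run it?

Yes, that is the sensible prediction. The case where it fails is proliferating T cells without Apex1. They leave abasic sites uncut and cycle poorly, so they can stain below their bright, healthy neighbors despite carrying more lesions. Reports on that reversal are mixed, and you would need to verify it with an abasic-site assay if you ever added that genotype.

Your deletion acts after the cut. Apex1 is present to incise the DNA, while XRCC1 normally helps organize gap filling and sealing. Its loss leaves strand breaks open, and your cells are replicating well enough for forks to run into them. Go ahead with the standard comparison.

1. Confirm loss of XRCC1 protein, and choose a dose that raises γH2A.X in controls while leaving most cells of both genotypes alive at four hours.
2. Mix the genotypes equally so that they share the same exposure. Split each mixture into treated and vehicle wells.
3. Pulse, wash thoroughly and collect at zero, one, two and four hours. Apply a fixable viability dye before fixation.
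4. Stain for the congenic markers, γH2A.X, cleaved caspase-3 and DNA content. Keep the cytometer settings constant.
5. Gate live, single, caspase-negative cells, because apoptotic DNA fragmentation also produces γH2A.X. Compare matching cell-cycle phases.
6. For each genotype and time, calculate the induced signal as treated median minus vehicle median. The subtraction matters because activated T cells already stain strongly. Report the vehicle values too.
7. Repeat with independent donor mice, and compare the recovery curves using each donor pair as a replicate.

Expect a larger or longer-lasting induced signal in the knockouts, especially in S phase. If you see it, you can interpret it in the usual way, as evidence of persistent breaks and the fork stress they cause.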